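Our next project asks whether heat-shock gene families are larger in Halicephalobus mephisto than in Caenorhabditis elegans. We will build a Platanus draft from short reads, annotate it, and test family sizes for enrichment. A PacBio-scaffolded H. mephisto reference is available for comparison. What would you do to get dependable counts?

The usual first move is to check BUSCO, remove contigs under 1 kb and start counting. That fails if the draft has shattered. In this species, such drafts carry around 50% extra length and duplicated proteins while lacking real sequence. BUSCO completeness won't reveal the excess, and the filter throws out true genes.

Settle the assembly first. Run several k-mer steps and record each total at 200 bp and at 1 kb. Align the reads back with BWA-MEM, call SNPs with BCFtools, and set SNPs per base beside GenomeScope's estimate from the unassembled reads. A steep fall in length together with low heterozygosity means you need a new assembly, from another setting or program.

Even contiguous drafts can give false enrichment, so match your heat-shock regions to the reference at 98% identity, trying about 80% to look for collapse. Extra length with reduced depth and heterozygosity suggests artificial expansion, and the opposite suggests collapse. Genes can also vanish without shifting depth or heterozygosity, so compare the gene lists directly. Report the family expansions that the reference supports.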